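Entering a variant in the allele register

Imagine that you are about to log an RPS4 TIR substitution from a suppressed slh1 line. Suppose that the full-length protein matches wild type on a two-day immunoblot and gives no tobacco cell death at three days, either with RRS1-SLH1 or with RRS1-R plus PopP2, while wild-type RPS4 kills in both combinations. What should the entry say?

1. Look at the full-length result first, because it is continued killing that can mislead. A38V and L101F still kill with RRS1, yet inactivate the isolated TIR domain, so candidates that pass need testing in residues 1–250 before dismissal. This variant does not pass.
2. File the blot and control scores, since they exclude a shortage of protein and a failed assay.
3. Omit the fragment, as no result from it could undo a defect seen directly in the complete receptor.
4. Enter the variant as "impaired for RRS1-dependent cell death in tobacco, with normal accumulation."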